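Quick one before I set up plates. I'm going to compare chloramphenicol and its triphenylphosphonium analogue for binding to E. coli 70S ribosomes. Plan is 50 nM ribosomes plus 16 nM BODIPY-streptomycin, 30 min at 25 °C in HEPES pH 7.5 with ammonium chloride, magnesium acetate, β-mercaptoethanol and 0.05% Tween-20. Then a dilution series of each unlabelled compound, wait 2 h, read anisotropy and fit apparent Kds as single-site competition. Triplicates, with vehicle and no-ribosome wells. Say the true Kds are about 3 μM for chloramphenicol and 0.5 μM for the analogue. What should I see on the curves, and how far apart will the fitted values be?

Anisotropy reports how freely the BODIPY label tumbles, so it will fall only if your compounds release the probe or loosen its dye. Streptomycin binds the 30S subunit near the decoding centre. Chloramphenicol binds the 50S peptidyl transferase centre, and the triphenylphosphonium extension should reach towards the exit tunnel. Partly overlapping sites can give valid competition constants if binding is mutually exclusive, but these sites are on different subunits, many nanometres apart. Both ligands can bind at once, and the strong allosteric coupling needed to mimic competition is unlikely.

The cationic, hydrophobic analogue might alter the signal at high concentrations through nonspecific RNA binding, aggregation or interaction with the dye. Any resulting slope would not measure its affinity for the chloramphenicol site.

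Expect essentially flat curves at the vehicle level for both compounds, with no meaningful fitted Kds and no six-fold separation. They would look the same if neither compound bound at all. If the probe itself binds poorly at 50 nM ribosomes, they will simply be flat nearer the no-ribosome value.

Switch to BODIPY-erythromycin, whose site at the tunnel entrance allows competition with chloramphenicol. Measure its Kd in your buffer, include unlabelled erythromycin as a displacement control, and titrate up to roughly 1 mM chloramphenicol. Fit with an exact competition model that accounts for ribosome and probe depletion. The midpoints will lie well above the true Kds, but the fitted values should then be near 3 and 0.5 μM, about six-fold apart.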